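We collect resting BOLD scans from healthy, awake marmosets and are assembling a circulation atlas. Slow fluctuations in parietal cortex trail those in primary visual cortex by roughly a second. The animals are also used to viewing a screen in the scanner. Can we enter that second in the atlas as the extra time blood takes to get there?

Label it as most likely reflecting local hemodynamic response timing. Regions that respond at different speeds make a simultaneous trigger look like travel. Individual networks carry similar delays, so removing the global signal is unlikely to help.

The evidence is human and mixed, so check your marmosets. Show a wide-field reversing checkerboard, 6 seconds on and 24 off, and map lags against the activated region's mean. Correlate that map with your resting map over shared voxels. Agreement shows the pattern can arise without travel, though it directly tests only the activated cortex.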